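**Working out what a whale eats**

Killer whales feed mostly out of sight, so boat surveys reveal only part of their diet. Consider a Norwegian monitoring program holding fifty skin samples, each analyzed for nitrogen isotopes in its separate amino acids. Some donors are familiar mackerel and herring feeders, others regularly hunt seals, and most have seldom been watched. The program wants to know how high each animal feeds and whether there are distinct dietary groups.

Proline gains nitrogen-15 relative to phenylalanine by roughly 4.5‰ per trophic step, starting from 3.1‰ in producers. Trophic position follows as

TP = 1 + (Pro − Phe − 3.1)/4.5.

In Norwegian killer whale skin this yields sensible values, uncertain by some 1.5 levels. The customary glutamic acid version falls about two levels short because it presumes more enrichment than occurs.

Success does not transfer automatically. Datasets disagree, and one species may wrongly appear to feed above another. For each species, tissue and population, first test individuals of known diet, using only peaks large enough to replicate. They should sit about one level above the diet-weighted mean of their prey. Reject the estimates if they miss substantially, and otherwise compare only within that population and tissue.

Modest dietary contrasts can escape both TP and threonine. Seek them by complete-linkage clustering of Euclidean distances, using untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine. Familiar individuals then give each cluster a tentative label for recent diet.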